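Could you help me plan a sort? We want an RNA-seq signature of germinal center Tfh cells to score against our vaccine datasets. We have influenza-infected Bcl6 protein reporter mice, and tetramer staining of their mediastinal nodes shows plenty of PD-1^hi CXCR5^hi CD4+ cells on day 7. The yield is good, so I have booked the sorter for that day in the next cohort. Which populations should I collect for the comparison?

Move the main sort to about day 14. Germinal centers (GCs) in these nodes begin only after day 7. Your gate fills earlier, but with cells carrying about as much Bcl6 as the intermediate PD-1+ CXCR5+ population. Expect far more Bcl6 in that same gate once GCs mature, because the top level requires further differentiation with B cells. Your current booking would give you the signature of an earlier stage.

Run a pilot on days 7, 10 and 14 before paying for libraries. Findings differ between laboratories, so you need to confirm the rise and measure its size in your colony.

1. On each day, count GC B cells and examine sections for GL7+ IgD-negative areas.
2. Divide tetramer-positive CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates. Keep the boundaries the same throughout.
3. Record reporter mean fluorescence intensity (MFI) in each gate and in naive CD4+ cells. Both early and mature cells are Bcl6-positive, so percentages will not separate them.
4. Calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI). Expect about 1 before GCs and well above 1 at their peak. Report the raw MFIs too, as the denominator can shift.
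5. Accept the high gate as GC-Tfh only when GCs are present and its Bcl6 clearly exceeds the intermediate level. Check that the frequency of these cells follows GC B cells.
6. Once expansion subsides, split the intermediate gate into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. Confirm that Bcl6 climbs from Tigit-negative to Tigit+ to GC-Tfh. Skip this on day 7, when nearly all responders express Tigit.

At the confirmed GC peak, collect GC-Tfh, both intermediate subsets, CXCR5-negative cells and naive cells. Day 7 high-gate cells make a useful extra comparator if you label them pre-GC, although this design cannot show that they become GC-Tfh.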